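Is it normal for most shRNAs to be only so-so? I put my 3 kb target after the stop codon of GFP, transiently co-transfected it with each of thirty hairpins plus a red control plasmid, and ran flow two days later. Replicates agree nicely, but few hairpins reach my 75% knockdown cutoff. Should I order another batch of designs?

Retest the ones you have on shorter reporters first. Several kilobases behind GFP can make good hairpins look ordinary, and those binding far from the junction tend to suffer most. Tight replicates won't reveal this, because each repeats the same bias.

Break the target into native pieces of roughly 400–650 bp, with sites near the GFP end and a few dozen bases around each. Overlap pieces to share a site where you can. Put each into its own copy of your backbone, in the sense direction, immediately after the stop codon. Pair every hairpin with its piece, and run empty-vector and non-targeting controls for every construct.

At 48 hours, multiply percent positive by the positive cells' geometric mean for each colour. Percent knockdown is 100 × [1 − (G/G₀)/(R/R₀)], where G is green, R is red, and zeros mark that piece's empty-vector values. Keep your cutoff, and look for R/R₀ close to one.

The size range isn't a proven optimum. Check whether scores still fall with distance, move suspect sites closer, and validate your favourites on the endogenous message.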